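Gel assays are meant to show whether a cofactor switches on a protease. When short DNA duplexes activate SPRTN, however, it mostly trims only a scrap from histone H1. The product can remain within the parent band, making the substrate look untouched.

Immunoblots of gasdermin D, a cell-death protein, err in the opposite direction. Mycobacterial infection can produce two fragments of nearly one size, only one matching the pore-forming form, and measuring both inflates activation. In either assay, a band is assumed to contain only what was expected.

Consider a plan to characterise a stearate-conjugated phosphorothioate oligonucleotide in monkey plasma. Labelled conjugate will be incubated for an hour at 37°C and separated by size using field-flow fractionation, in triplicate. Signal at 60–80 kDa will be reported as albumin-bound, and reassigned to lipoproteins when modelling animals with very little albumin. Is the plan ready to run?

The plan equates a size window with one substance, although any neighbour of that size will be tallied with it. The window is the band, and a second binding protein would be the unnoticed fragment. Both albumin's share and the predicted movement to lipoproteins could be too high. Unlike the gasdermin fragments, these complexes may not yield to finer separation.

The plan needs additions. A palmitate conjugate can remain at 60–80 kDa in albumin-free mouse plasma, possibly held by histidine-rich glycoprotein. That evidence is narrow, so test whether it extends to stearate and monkeys. Determine Kd for this protein, transferrin, albumin and lipoproteins, using conjugated and unconjugated oligonucleotide. Rank them by concentration over Kd, with and without albumin. Then fractionate selectively depleted plasma, with add-back controls, and until then report only "60–80 kDa complexes".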